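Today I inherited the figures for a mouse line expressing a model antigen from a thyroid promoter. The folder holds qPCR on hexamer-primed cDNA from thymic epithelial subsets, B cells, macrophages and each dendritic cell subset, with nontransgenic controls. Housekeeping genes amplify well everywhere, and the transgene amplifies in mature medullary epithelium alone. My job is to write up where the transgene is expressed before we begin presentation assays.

Hexamer-primed cDNA represents both RNA strands, so a positive well need not mean coding message. This may explain why RIP-mOVA dendritic cells and other subsets test positive, while RIP-OVAhi, with the same promoter, is positive only in mature medullary epithelium. Unexpected positives would send me to strand-specific reverse transcription.

My line has been surveyed directly, however, and has none. Antisense RNA could add signal, but no extra population needs explaining. I will plot the usual relative expression, report the restriction within our detection limit, and move on to the presentation assays.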